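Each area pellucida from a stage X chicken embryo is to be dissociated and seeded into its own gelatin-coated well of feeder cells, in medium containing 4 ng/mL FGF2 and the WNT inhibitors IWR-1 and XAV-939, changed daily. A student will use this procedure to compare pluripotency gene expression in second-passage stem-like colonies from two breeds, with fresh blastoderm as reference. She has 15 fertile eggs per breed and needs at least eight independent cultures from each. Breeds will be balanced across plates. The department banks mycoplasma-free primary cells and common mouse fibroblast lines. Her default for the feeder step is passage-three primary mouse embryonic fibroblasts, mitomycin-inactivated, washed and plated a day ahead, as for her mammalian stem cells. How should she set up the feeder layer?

The tightest constraint is yield. Each embryo supplies one culture, and at least eight of fifteen must reach second passage in both breeds. If each has a 70% chance of doing so, she meets that target about nine times in ten, but at 50% she meets it only one time in four. A modest difference in feeder support therefore matters.

The preparation itself raises little concern. Mitomycin prevents overgrowth, washing removes residual drug, and plating a day ahead allows a layer to form. The banked cells are mycoplasma-free, and balancing breeds across plates handles plate effects. Mouse RNA will enter the harvest, but the species difference allows chicken-specific measurement of both target and reference genes, which she would need with any mouse feeder.

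That leaves the cell type. Primary mouse embryonic fibroblasts supply matrix and factors that suit her mammalian cells, but this does not establish that dissociated chicken blastoderm will attach and remain undifferentiated on them. Could the medium make the choice irrelevant? FGF2 and WNT inhibition supply part of the self-renewal signaling, which makes her default plausible, but they do not replace the feeder's adhesion and survival cues. Fibroblast sources differ in these, and primary preparations also vary by batch. Poor support could leave too few cultures, or partly differentiated ones whose expression reflects each breed's tolerance of the feeder.

Primary chicken fibroblasts would match the species, but their RNA would be inseparable from that of the colonies. The mouse STO line avoids that problem, is a conventional feeder for chicken blastodermal cells and is likely to be in the bank. Its advantage in this exact medium is an expectation, but switching costs little before any embryos are used.

She should use a single batch of STO cells, mitomycin-inactivated, thoroughly washed and plated on gelatin a day ahead, for both breeds and all passages. Before committing the thirty eggs, she should confirm with a few spare ones that this layer carries stem-like colonies through second passage.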